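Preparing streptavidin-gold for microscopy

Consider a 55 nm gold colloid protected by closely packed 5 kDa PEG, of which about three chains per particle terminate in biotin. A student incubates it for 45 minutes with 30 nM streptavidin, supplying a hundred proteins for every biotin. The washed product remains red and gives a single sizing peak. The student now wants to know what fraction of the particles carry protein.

Most may carry none. Neighbouring chains of equal length engulf the scarce biotins, lowering the association constant to perhaps 10²–10³ M⁻¹s⁻¹, too slow for this dilute incubation. The remedy is to surround the 5 kDa tethers with 3 kDa PEG.

Because hindrance varies between coatings, test binding directly. Titrate the redesigned particles to saturation, then compare background-corrected initial capture rates on biotin at matched particle concentrations, well below the transport limit. Assuming proportional capture and three usable sites, the loaded fraction is approximately 1 − exp(−3 × rate/saturated rate).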